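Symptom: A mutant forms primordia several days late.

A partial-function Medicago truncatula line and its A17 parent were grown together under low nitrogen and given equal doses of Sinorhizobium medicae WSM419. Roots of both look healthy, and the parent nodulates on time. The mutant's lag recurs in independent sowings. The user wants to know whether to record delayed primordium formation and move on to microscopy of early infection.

Likely cause: The mutation slows an early step under these conditions.

An early lag can mislead when a weak allele is paired with a poorly matched rhizobium, such as S. meliloti 1021 on A17. That combination can inflate the delay even though the parent keeps normal time. These plants, however, received WSM419, which is highly compatible with A17. A poor partner is not the explanation, and there is no need to repeat the work with another inoculum before proceeding.

Action: Analyze the counts as usual. Compare primordia per plant between genotypes at each date, accounting for sowing, and report that primordium formation was delayed with WSM419.

Go ahead with the microscopy. Use a lacZ- or GUS-marked version of the same strain to inspect curled root hairs and infection threads at about day 3, which will show whether trouble begins before primordia are due. Continue scoring white and pink nodules on the remaining plants, since an early defect does not exclude an additional later one.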